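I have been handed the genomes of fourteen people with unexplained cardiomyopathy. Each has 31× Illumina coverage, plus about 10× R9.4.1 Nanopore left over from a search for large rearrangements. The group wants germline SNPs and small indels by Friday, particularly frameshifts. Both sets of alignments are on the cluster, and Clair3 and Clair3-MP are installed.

Only 10× of noisy Nanopore sits beside Illumina that is already sufficient. Its conflicting alleles in homopolymers would muddy clean evidence, so calling both together could roughly triple the error, even with a model trained on these depths. Indels, including our frameshifts, would suffer most. I'll run Clair3 on Illumina alone. Experience differs between labs, so I'll also call a truth sample, excluded from training and downsampled to our depths, both ways. I'll switch only if (1 − joint F1)/(1 − Illumina F1) is below one for indels.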